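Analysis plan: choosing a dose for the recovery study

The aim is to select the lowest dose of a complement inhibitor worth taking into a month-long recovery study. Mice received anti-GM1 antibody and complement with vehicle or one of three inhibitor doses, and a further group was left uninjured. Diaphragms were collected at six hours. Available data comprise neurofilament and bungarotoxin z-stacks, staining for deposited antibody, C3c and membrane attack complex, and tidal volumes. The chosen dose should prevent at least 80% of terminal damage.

The dose will be chosen from the percentage of terminals with continuous branching. Injured neurofilament can persist as stained fragments at six hours. An outcome based on signal or occupancy would then inflate preservation in vehicle and low-dose mice, flatten the dose-response curve and mislead the choice.

1. We will examine pilot injured and uninjured sections to establish whether neurofilament fragments or disappears, since evidence for fragmentation comes from a narrow set of conditions. Criteria and reference images will be locked before doses are compared.
2. At least 100 endplates per mouse will be selected with only bungarotoxin displayed.
3. A reader unaware of allocation will label each terminal normal if its branches are continuous and well defined, fragmented if it consists of separate pieces or puncta, or absent if nothing exceeds background. No amount of brightness or coverage will qualify a fragmented terminal as normal.
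4. Suspected breaks will be followed through the stack, because projection can hide gaps and sectioning can introduce them. Uninjured tissue will define acceptable irregularity.
5. Each mouse will contribute one value, P = 100 × normal / (normal + fragmented + absent). All three proportions will be reported, with intensity and coverage as secondary outcomes.
6. We will require overwhelmingly normal scores in uninjured mice, agreement from a second blinded reader, and similar antibody deposition across injured groups. P will also be compared with C3c, membrane attack complex and tidal volume.
7. Provided that vehicle mice score clearly below uninjured mice, group means will give percentage protection = 100 × (P at dose − P with vehicle) / (P uninjured − P with vehicle). Confidence intervals will treat mice as replicates.
8. The lowest dose reaching 80% protection will advance, with its uncertainty stated.

These scores describe early cytoskeletal injury and cannot establish lasting denervation. The recovery study will need its own pilot at the later time point.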